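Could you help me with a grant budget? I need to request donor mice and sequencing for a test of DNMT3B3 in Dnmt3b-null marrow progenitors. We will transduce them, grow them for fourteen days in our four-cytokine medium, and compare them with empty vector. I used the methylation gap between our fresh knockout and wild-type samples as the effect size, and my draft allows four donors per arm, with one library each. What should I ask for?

Budget provisionally for about sixteen donors per arm, or thirty-two libraries, plus a pilot. Your knockout cells still make DNMT3A, and culture probably keeps it plentiful, so expect the empty-vector arm to recover some methylation. Part of the gap you powered on will have closed by harvest.

Run the pilot first, with empty vector for all fourteen days, and score the regions defined by your fresh samples. Calling the fresh knockout mean M, the fresh wild-type mean W and the pilot mean C, calculate f = (C − M)/(W − M). Your largest likely effect is W − C. At the same variance and endpoint, multiply your sample size by roughly 1/(1 − f)².

Until then, assume f lies between 0.25 and 0.5 and cost the upper end, which quadruples your four donors. That range is only a planning guess, so let the pilot set the final order. You will need more animals if DNMT3B3 stops short of wild-type levels.

In the proposal, define the outcome as (treated − C)/(W − C), with C measured in controls grown alongside the treated cells.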